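Dear colleague,

Can giving an experiment more time make its result weaker? Consider screens for genes that push stem cells to differentiate. The strongest act within a day, but the affected cells then grow slowly and die more often while their neighbours multiply. After several days, the best candidates may be too scarce to score.

Or consider two T cell receptors, compared by the activation marker they induce. At four hours the more sensitive one leads clearly. By morning the marker has levelled off and the weaker one may have caught up. In each case, later events wipe out the evidence. That brings me to your plan.

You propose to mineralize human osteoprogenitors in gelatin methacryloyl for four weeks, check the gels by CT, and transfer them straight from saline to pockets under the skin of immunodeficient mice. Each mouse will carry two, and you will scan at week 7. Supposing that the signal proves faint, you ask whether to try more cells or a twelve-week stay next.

Both options assume that the response only accumulates during the unobserved weeks. Your mineral could instead dwindle like those differentiating cells, and your scan, like the overnight receptor assay, would come after the informative period. You might blame perfectly capable cells and then wait longer for even less.

Without an osteoinductive factor, mineral in these implants can be seen in weeks 1–3 but resorbed after about week 5. The evidence is modest, and the suggestion that the gel briefly retains cell-made growth factors is untested. I would next scan a few mice weekly through week 5, using a fixed threshold and a hydroxyapatite phantom. Multiply mineral volume by mean density and divide by each gel's baseline value. If early mineral then declines, finish future experiments by week 3. If you need it at week 7 or beyond, add BMP-2 at implantation.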